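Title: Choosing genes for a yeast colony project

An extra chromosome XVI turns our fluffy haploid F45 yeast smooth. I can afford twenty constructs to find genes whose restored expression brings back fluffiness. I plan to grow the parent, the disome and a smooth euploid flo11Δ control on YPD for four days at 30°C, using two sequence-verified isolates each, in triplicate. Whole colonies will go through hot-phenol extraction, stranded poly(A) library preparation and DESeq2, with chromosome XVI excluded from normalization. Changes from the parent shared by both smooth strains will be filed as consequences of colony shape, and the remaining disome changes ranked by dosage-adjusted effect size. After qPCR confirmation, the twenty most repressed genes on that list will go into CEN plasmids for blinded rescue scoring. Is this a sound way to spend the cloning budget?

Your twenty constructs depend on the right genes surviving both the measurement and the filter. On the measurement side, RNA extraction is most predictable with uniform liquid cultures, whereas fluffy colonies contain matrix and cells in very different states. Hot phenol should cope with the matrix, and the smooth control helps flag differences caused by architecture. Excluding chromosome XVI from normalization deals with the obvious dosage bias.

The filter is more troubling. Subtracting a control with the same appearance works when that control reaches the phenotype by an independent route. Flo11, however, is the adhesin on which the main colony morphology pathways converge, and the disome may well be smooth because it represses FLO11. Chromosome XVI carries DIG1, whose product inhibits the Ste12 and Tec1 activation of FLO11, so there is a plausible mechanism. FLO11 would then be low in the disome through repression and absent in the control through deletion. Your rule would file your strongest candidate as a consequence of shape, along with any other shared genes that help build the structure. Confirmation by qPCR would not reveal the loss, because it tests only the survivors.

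How much of that overlap would reflect shape at all? This cannot be worked out from the pathway, but the small amount of experimental evidence available suggests that smoothness alone changes little. When colonies turn smooth with FLO11 still expressed, as in cis3Δ, few genes move. When FLO11 is deleted, many do, including its upstream regulators TEC1 and MGA1, and aneuploids that repress FLO11 share much of that response. The mechanism is uncertain, and other backgrounds or media may differ, but it applies to whole four-day colonies on rich medium like yours. Your filter could therefore remove a whole set of promising regulators.

Add two cis3Δ isolates in triplicate, checking that they are smooth and retain most FLO11 RNA. Attribute to shape only changes that they also reproduce at similar size, and keep genes shared with flo11Δ alone eligible for the twenty constructs.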